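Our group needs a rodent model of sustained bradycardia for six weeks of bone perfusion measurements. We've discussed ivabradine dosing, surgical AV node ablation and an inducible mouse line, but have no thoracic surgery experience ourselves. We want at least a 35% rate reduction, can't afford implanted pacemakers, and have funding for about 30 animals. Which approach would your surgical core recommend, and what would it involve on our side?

We'd recommend AV node ablation in rats, performed by an experienced core surgeon. Escape rhythms run at roughly half the normal rate or less, usually without needing pacing. Budget for losing a third to death or recovered conduction, so allocate four pilots, sixteen ablations and ten shams.

Your side would cover ethics approval, baseline perfusion, 72 hours of analgesia, daily weight and breathing checks, and weekly ECGs. Start the six weeks after confirming block on day seven. Record blood pressure alongside perfusion, since block also changes pulse pressure and remodels the heart.

Without a surgeon, pilot ivabradine at 10 to 20 mg/kg/day, although a 15 to 30% reduction is more realistic than 35%. The inducible line only makes sense if it's already available and validated.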